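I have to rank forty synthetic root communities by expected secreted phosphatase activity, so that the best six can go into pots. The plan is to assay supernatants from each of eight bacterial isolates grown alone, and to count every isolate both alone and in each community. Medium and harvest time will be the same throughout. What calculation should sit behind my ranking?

I'm tempted to multiply activity per cell by community counts, but that assumes proportionality. For amylase in Bacillus and Paenibacillus consortia the assumption fails, and simply adding monoculture rates predicts far better. Phosphatase might behave either way.

I'll grow my main producer alone in triplicate to its monoculture density, its community density and one between, with substrate and harvest time fixed. Only if activity per cell stays roughly constant will I scale that isolate by count. Otherwise I'll rank by unweighted sums, and assay a few communities before choosing my six.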